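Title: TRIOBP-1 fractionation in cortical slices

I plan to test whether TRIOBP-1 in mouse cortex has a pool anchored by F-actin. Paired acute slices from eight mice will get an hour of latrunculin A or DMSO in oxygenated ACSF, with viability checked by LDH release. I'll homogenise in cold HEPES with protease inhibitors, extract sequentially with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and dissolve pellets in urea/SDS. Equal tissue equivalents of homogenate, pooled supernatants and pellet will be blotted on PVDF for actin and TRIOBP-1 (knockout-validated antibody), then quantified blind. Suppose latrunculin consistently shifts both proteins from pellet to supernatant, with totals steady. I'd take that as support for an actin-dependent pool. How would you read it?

My first question is what could be in a pellet that has survived NP-40, high salt and sarkosyl. TRIOBP-1 is prone to aggregation, so finding it there would say little about actin. Your inference, however, rests on its movement after latrunculin, which sequesters actin monomers and lets filaments run down. Aggregates unrelated to actin should pellet similarly in both halves of each pair, so they would not readily explain the shift.

I also wonder whether F-actin survives this preparation. Cold homogenisation without a stabiliser, followed by those extractions, could dismantle labile filaments and strip off their partners. That would make a negative result hard to interpret. In the outcome you describe, though, actin itself moves out of the pellet, which shows that a latrunculin-sensitive population survived in the controls. The harsh extraction may understate the pool, but I see no obvious way for it to create the difference.

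Could the drug simply be damaging the slices? Pairing and LDH release address gross injury, while steady totals and a matching gain in the supernatant argue against degradation or leakage. Loading tissue equivalents avoids normalising to something the drug moves, and urea/SDS should recover the pellet well. Pooling the supernatants hides which step releases TRIOBP-1, but your question does not need that detail. The knockout validation makes a mistaken band unlikely.

Finally, TRIOBP-1 could be held through another protein, or within a structure that needs actin to stay intact. That would matter for a claim of direct binding, but both possibilities count as actin dependence.

I would go ahead as planned and read that result as you do, as support for a pool of TRIOBP-1 whose retention in the pellet depends on F-actin. I'm reasonably confident, since the main risk in this method is missing such a pool, and your supposed result would have cleared that hurdle.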